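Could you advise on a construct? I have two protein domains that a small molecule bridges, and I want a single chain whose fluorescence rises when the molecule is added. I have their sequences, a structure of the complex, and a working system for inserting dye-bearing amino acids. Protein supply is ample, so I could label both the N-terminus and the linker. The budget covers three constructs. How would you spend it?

Begin with a single N-terminal dye, followed by whichever domain has more tryptophans. Use your structure to check that those residues are accessible, because they must touch the dye to quench it. Leave about eight flexible residues after the labelling tag and fifteen between the domains, and purify through a C-terminal tag.

Make that construct with ATTO520. Spend the other two on the reverse order and on another dye, since these preferences come from just one domain pair and may not transfer.

Skip the linker label despite your ample supply. It benefits some antibody sensors, but here it can weaken the response, possibly through dye-to-dye quenching that persists after binding. I would reconsider if binding forced the two sites apart.

For each construct, read equal concentrations without ligand (F0), saturated (Fsat), and in 7 M guanidine hydrochloride with 100 mM DTT (Fden). Include a solvent control and rank by Fsat/F0. If Fden/F0 is near one, change the dye or its position. If it is large while (Fsat − F0)/(Fden − F0) is small, concentrate on release.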